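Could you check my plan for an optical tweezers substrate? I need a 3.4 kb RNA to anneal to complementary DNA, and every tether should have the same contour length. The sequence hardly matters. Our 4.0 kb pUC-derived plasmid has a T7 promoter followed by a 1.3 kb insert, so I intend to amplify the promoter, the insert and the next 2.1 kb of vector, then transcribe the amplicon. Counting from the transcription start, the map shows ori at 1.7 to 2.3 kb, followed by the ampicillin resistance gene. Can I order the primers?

Change the template first. Your amplicon includes the pUC origin, which can stop T7 polymerase even though no terminator is annotated. You could find roughly half of your molecules ending between 1.7 and 2.3 kb. A clean PCR product should behave just like the plasmid, because it carries the same sequence.

1. Take the distance from the transcription start to the origin's near edge as your usable length, whatever a motif search says. You have 1.7 kb, so you are 1.7 kb short.
2. Clone at least that much extra DNA between the promoter and origin. Adding 2.0 kb moves the edge to 3.7 kb, and a reverse primer ending the template at 3.4 kb then excludes the origin. Alternatively, amplify 3.4 kb of origin-free DNA from another source with a T7 promoter on the forward primer. Redesign your complementary DNA to match.
3. Confirm that the finished template has only one T7 promoter.
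4. Run a small, DNase-treated reaction on a denaturing gel before making tethers, since the new DNA could have its own stops.

If you try the original design, suspect any band whose length places its end within the origin. Inserting DNA ahead of that point should lengthen the band by the same amount, while moving the reverse primer downstream should leave it unchanged. Divide each band's intensity by its length to obtain S for the short RNA and F for the full-length RNA. The fraction stopping is S/(S + F). Raw brightness understates it because stain follows mass. If you cannot redesign, gel-purify the 3.4 kb band and allow for both termination and recovery losses.

The exact stop is not established, and its strength may vary with the origin, polymerase and conditions. Reading the origin in the opposite direction needs its own test, so leaving it out is the safer design.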